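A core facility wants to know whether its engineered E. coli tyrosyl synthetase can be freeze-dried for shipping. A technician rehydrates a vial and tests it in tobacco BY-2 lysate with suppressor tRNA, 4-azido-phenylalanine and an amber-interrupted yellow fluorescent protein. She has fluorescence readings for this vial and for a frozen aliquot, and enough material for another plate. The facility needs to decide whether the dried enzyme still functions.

Question 1. Most people would first test the dried enzyme with and without the amino acid. Why could that approve a ruined vial?

Answer. The lysate can produce reporter from the azide and suppressor tRNA with no engineered synthetase present. Tobacco enzymes probably charge the tRNA. Removing the azide shuts down this route too, so a large drop in fluorescence is possible even when drying has destroyed the enzyme.

Question 2. What belongs on the next plate, and what should she calculate?

Answer. The essential wells omit the synthetase and nothing else. Call their signal H. For each storage treatment, she should run replicate complete reactions, C, starting at 5 mM azide, 25–75 nM PCR-made tRNA template and 1–5 µM enzyme. The enzyme should be purified, as carrying over lysate that is still making it can nearly abolish yield. She also needs azide omissions, a blank without templates and an uninterrupted reporter, R.

After blank subtraction, C/R describes overall suppression, H/R describes what the lysate manages alone, and (C − H)/R describes the benefit of each vial. Because both routes draw on common tRNA and ribosomes, these benefits cannot be converted into catalytic rates or fractions of product charged.

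Question 3. When can she say that activity survived?

Answer. She can say so when the dried sample repeatedly exceeds H. Matching the frozen aliquot is insufficient, and a flat dilution series does not prove there is enzyme to spare. If C and H both lie near R, she should cut the azide or tRNA and repeat the series down to zero enzyme.

Next, she should try another accepted substrate, such as O-propargyl-tyrosine, with both omissions. Click labeling or mass spectrometry then checks the residue, though not who loaded it. Host charging is only thinly documented, so each new lysate, tRNA or analogue needs fresh controls. If H proves negligible, the simple test will serve under those conditions.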